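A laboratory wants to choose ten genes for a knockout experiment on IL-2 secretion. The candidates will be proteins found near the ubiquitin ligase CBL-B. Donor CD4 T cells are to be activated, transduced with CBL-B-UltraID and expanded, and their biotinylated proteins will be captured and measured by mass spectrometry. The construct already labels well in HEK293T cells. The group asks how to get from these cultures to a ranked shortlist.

A ranking depends on how each intensity arises. Roughly, captured signal equals background plus labeling rate multiplied by time. Background includes naturally biotinylated carboxylases and proteins that stick to beads. If rate multiplied by time is tiny, the shortlist ranks background.

In cell lines, 50 µM biotin for 10 minutes generally suffices. In expanded primary T cells it can yield nothing detectable, possibly because their own enzymes compete for biotin, although that explanation is untested. The two readily adjustable quantities are biotin supply and time, so raise both. **Begin at 500 µM for 16 hours at 37°C.** The remaining steps follow from this choice.

1. Excess bait can distort its neighborhood, so transduce about 20% of cells, sort for the reporter and verify expression.
2. Withdrawing biotin to lower background can stress T cells, so grow them in normal medium.
3. A 50 mM DMSO stock would contribute 1% solvent at this dose, so use an aqueous stock.
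4. Long incubations can raise background, so include untransduced cells and a similarly sized inert UltraID fusion. Match activation states, and run everything with and without added biotin.
5. The starting values rest on thin evidence, so cross 50 and 500 µM with 2 and 16 hours. Keep the lowest dose and shortest time whose streptavidin signal clearly exceeds the unsupplemented lane and differs in pattern from the inert fusion.
6. Treatment could alter the biology, so verify unchanged viability, CD69 and cytokine production.
7. Free biotin occupies streptavidin, so wash thoroughly before lysis and capture.
8. Protein abundance also affects intensity, so measure total lysates alongside the pulldowns.

Now rank proteins by enrichment over the inert fusion, provided known CBL-B partners are enriched. Repeat the screen, because lists may agree only modestly, and draw the ten knockout targets from candidates that recur.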